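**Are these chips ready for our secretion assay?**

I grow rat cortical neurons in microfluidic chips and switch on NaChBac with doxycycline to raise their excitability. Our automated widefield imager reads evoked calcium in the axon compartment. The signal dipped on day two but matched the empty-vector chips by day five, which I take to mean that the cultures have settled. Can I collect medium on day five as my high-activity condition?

Count spikes against injected current on day five before using that label. Patch roughly ten somata per group, giving the empty-vector cultures doxycycline too, and apply graded one-second steps. Exclude broad plateaus. Increased excitability means more narrow spikes for a given current.

Your rebound could reflect axons restoring calcium entry while firing stays almost absent. That happens in fly Kenyon cells, though it may not carry over to your cultures. If you have no electrodes, image the soma compartment instead and average responses from all cells, with no cutoff.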